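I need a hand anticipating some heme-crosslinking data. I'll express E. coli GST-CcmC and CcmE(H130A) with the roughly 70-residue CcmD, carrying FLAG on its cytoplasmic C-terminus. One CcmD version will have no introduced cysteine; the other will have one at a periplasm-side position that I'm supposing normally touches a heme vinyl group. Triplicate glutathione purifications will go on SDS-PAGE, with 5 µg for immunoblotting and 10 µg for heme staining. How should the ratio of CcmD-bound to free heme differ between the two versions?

FLAG adds considerable charge to a small protein and could conceivably disturb its insertion or assembly. Here, however, it sits on the cytoplasmic end, across the membrane from the proposed contact, and both versions carry it. To erase the difference, it would have to displace CcmD or prevent heme loading. That seems unlikely, and recovery of FLAG-CcmD and heme with GST-CcmC will reveal any gross defect.

The H130A substitution prevents covalent transfer to CcmE, retaining heme in the complex and favouring reaction with a nearby cysteine. SDS then releases noncovalently held heme, while a thioether link survives both detergent and elution glutathione. Strong reductants and boiling can weaken peroxidase staining, so samples should be prepared mildly and identically.

The gel itself matters because tagged CcmD is only about 9 to 10 kDa, while free heme travels near the dye front. A low-percentage gel could merge them, but a Tris-tricine or suitable high-percentage gel should separate them. The front must stay on the gel, and any transfer should use a 0.2 µm membrane to retain CcmD.

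The cysteine version should give the higher ratio of CcmD-bound to free heme, with a heme-stained band matching the FLAG signal. The version without the introduced cysteine should show mainly free heme and only background at that position. Crosslinking will probably be partial, so substantial free heme should remain in both, and the exact fold increase cannot be predicted from proximity alone.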